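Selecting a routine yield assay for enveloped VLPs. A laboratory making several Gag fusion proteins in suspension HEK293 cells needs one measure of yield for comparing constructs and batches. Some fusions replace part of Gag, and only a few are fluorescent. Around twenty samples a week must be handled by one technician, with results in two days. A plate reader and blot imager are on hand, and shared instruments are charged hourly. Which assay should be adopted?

I would adopt a quantitative Western blot of pelleted particles, read against a purified standard on every gel. It uses equipment you own, fits twenty samples into two days, and separates full-length fusion from cleavage products.

Choose an antibody against a region every construct retains, usually capsid. If there is none, add the same small tag to all constructs and use a tagged standard.

- Harvest at a fixed time, typically 48 to 72 hours after transfection, and record viable cell density and viability.
- Clarify at 300 g for 5 minutes and 2,000 g for 10 minutes, then filter at 0.45 µm.
- Pellet 1 mL through 20% sucrose at about 20,000 g for 90 to 120 minutes at 4°C, and dissolve directly in sample buffer. Check recovery against an ultracentrifuge once.
- Run four or five twofold standards, starting around 50 ng and adjusting to the linear range. Use fluorescent detection if available, and avoid saturated bands.
- Report picomoles of Gag per mL of culture, so that fusions of different sizes compare fairly.

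Freeze single-use aliquots of one reference batch and include it on every gel, since transfer varies. Expect roughly 20% variation, and use independent transfections to establish small differences. For each new construct, also blot the lysate to distinguish poor expression from poor release. A G2A control shows the background from leakage and cell debris.

Check each fusion that replaces part of Gag once by electron microscopy, beside full-length Gag, before ranking it on yield. Gag that assembles badly can still give a strong pellet band, probably by being shed on membrane fragments. Until you have seen particles, report that construct's yield as pelletable Gag.

A p24 ELISA is better if throughput grows and all constructs retain both epitopes, but kits can under-read uncleaved Gag, so validate it against the blot. Plate fluorescence is handy for optimising an individual fluorescent construct. Nanoparticle tracking costs instrument time and also counts extracellular vesicles, so keep it for final candidates, along with electron microscopy to confirm that the released Gag forms proper particles.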